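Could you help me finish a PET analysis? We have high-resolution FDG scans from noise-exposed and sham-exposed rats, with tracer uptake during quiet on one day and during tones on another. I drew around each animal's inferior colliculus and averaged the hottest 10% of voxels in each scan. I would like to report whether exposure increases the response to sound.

In a nucleus only a few voxels wide, the hottest voxels depend on where the border runs, and redrawing it can move one group more than the other. An apparent increase could disappear.

Extract uptake using both blinded drawings and one atlas outline. Within each, try per-scan selection and one voxel set shared across conditions. Keeping the selection rule constant, calculate each rat's drawn-minus-atlas response and compare that between groups. Report an increase firmly only if both outlines give a similar one. The warning comes from limited fMRI evidence, so this comparison is how you learn its importance for your scanner.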